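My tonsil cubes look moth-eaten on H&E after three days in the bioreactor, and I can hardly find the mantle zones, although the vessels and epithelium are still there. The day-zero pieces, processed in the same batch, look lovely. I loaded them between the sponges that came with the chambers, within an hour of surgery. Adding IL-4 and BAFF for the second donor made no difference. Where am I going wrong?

You're probably flushing lymphocytes out through the sponges. Mantle zone B cells are loosely held, while vessels and epithelium stay anchored, and cytokines can't prevent washout.

1. Spin down the spent medium, rinse the sponges, and stain the recovered cells for CD19, IgD and viability. Plentiful live IgD-positive B cells support washout.

2. Replace the sponges with agarose, which keeps more lymphocytes in place and alive. Embed four 3 mm cubes in 300 µL of 0.5% agarose at 40°C, let it set, and perfuse at 1 mL/min. Expect some loss even then, so compare with day zero.

3. Run static cubes alongside, on gelatin sponge at the air-liquid interface. This is also your fallback.

If few cells turn up, stain day-one pieces for cleaved caspase-3. Death concentrated centrally suggests hypoxia, so cut closer to 1 mm. Some germinal center apoptosis is normal.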